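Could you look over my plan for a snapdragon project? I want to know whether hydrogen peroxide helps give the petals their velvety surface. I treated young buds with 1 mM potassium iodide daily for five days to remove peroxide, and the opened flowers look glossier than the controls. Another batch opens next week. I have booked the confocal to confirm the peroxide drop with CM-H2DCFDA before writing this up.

Stain for superoxide as well as peroxide. In mature Arabidopsis petals, repeated potassium iodide (KI) treatment lowers the peroxide signal but raises the superoxide signal. If snapdragon behaves similarly, either change could explain the gloss, and your single dye would reveal only one. Results vary among labs and tissues, so test the direction at your own dose and schedule.

Divide equally mature petals from each group between two stains in 50 mM phosphate buffer, pH 7.4. Give half 40 µM dihydroethidium (DHE) for 30 minutes, then excite at 514 nm and collect 520–600 nm. Give the rest 10 µM CM-H2DCFDA for 30 minutes, wash three times, excite at 488 nm and collect 500–570 nm. Add a group treated with 5 mM n-propyl gallate, which should dim DHE.

Set DHE gain on KI petals, since they may be brightest, and CM-H2DCFDA gain on controls. With settings locked, divide background-subtracted treated intensity by the control value for each dye. If DHE rises while CM-H2DCFDA falls, report that the gloss accompanies a shifted balance of reactive oxygen species.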